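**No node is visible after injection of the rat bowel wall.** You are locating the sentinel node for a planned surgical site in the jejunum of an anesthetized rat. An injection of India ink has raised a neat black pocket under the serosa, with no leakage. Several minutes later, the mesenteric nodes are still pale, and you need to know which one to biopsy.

Change the ink before changing your technique. In mouse intestinal subserosa, India ink and graphite form deposits without visible drainage, whereas Chinese calligraphy ink stays localized and colors the node within seconds. Inject 10 µl of calligraphy ink at a fresh subserosal site and trace the vessel. Avoid falling back on 2% Evans or Chicago blue, which in mice spread too far to single out a node. This advice rests on qualitative mouse observations with single brands, so confirm in a pilot rat that the spot stays small and a node darkens promptly.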